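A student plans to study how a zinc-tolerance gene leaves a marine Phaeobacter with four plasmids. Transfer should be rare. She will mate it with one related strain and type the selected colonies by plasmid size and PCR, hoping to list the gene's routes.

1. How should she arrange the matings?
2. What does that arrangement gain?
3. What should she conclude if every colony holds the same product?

1. She should share each of several independent donor cultures among several recipients, then ask whether product type goes with the strain or the culture.

2. It can expose routes that one recipient would hide. The main product varies with the recipient for one Salmonella IncA/C–IncX1 donor. Laboratories' findings are mixed, and Phaeobacter may behave differently, so she needs her own comparison.

3. Several strains can agree while another yields something else. She should give each recipient's result and restrict her conclusion to those tested.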